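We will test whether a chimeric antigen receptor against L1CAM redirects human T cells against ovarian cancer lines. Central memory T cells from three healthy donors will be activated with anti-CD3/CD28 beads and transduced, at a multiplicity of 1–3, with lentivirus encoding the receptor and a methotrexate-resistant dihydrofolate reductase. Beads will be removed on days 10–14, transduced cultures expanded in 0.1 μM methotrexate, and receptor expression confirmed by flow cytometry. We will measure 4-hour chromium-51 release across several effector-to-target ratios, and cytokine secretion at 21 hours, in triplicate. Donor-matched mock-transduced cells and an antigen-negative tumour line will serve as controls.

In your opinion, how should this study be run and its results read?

Let's follow one T cell. It spends up to two weeks on beads, acquires the vector, and then divides in methotrexate while its untransduced neighbours stall or die. Its mock counterpart has to grow without the drug, so the two reach the assay with different histories.

Could that shift the CD4 to CD8 balance enough to mislead us? Some drift is likely, and it could change the amount of lysis or the cytokine mix. But an extra CD8 cell still needs a reason to attack its target. To mimic redirection, the shift would have to produce strong killing of L1CAM-positive lines while sparing the negative line, in all three donors. That is unlikely, and we can record the subsets during the receptor stain.

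Is our cell still responding to the beads when it meets the tumour? Straight after removal it might secrete cytokines unprompted, but the subsequent expansion gives it time to settle. Any lingering activation will also show against the negative line.

Does it bring methotrexate along? It is itself resistant, and washing leaves the tumour cell only a trace of the original 0.1 μM. An antifolate at that level will not rupture membranes in four hours or explain antigen-dependent cytokine release at 21 hours.

So we can run the study as planned. We wash the effectors into drug-free medium, use mock and transduced cells of the same culture age at equal viable numbers, and confirm L1CAM on the targets. Each line gets its own spontaneous and maximum release wells, and the cytokine assay gets T-cell-only wells. We then look, donor by donor, for lysis that rises with effector ratio and for cytokines such as interferon-gamma against positive lines, with little response from mock cells or against the negative line. That pattern would demonstrate receptor-mediated redirection in vitro.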